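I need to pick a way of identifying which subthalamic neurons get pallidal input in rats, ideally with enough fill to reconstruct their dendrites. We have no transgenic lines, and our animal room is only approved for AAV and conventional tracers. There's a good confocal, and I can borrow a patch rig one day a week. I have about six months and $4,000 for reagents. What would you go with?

I would use ChR2-assisted patching with biocytin fills, which gives you functional input and dendrites from the same neuron.

- Inject about 200 nl of AAV5-hSyn-ChR2-EYFP into external globus pallidus in 10 to 12 young rats, piloting two first, and wait four weeks.
- Cut 300 µm parasagittal slices and record with a high-chloride internal containing 0.3% biocytin.
- Block glutamate receptors and confirm responses with TTX/4-AP, then gabazine. Exclude cells with direct photocurrents, since subthalamic neurons can take up virus retrogradely.
- Fill for 20 minutes, withdraw slowly, and stain with fluorescent streptavidin without resectioning.

If rig access falls through, combine pallidal BDA with dye fills in fixed slices, reporting gephyrin-associated contacts as putative synapses. AAV1 tagging can be mainly transsynaptic despite reciprocal connections, but not dependably, so it needs checking against the distributions of terminals and retrogradely traced cells. I would skip it here because those largely coincide in the subthalamic nucleus, leaving direction ambiguous.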